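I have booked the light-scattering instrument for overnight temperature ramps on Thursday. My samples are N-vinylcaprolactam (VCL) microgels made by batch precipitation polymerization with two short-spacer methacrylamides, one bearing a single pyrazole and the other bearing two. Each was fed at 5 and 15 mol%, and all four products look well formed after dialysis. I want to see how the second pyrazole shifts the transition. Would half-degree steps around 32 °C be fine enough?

Your 15 mol% samples may have no transition to locate. These quickly consumed monomers carry hydrophobic groups next to the backbone and can form well-shaped particles while leaving VCL behind. Even the lower feeds could hold roughly double the intended comonomer, with greater enrichment likely for two pyrazoles.

Before Thursday, dry and weigh a portion of each, add a known quantity of benzyl benzoate, and collect proton spectra in deuterated chloroform. From a pyrazole resonance free of overlap, calculate n = n_standard × (I/H)/(I_standard/H_standard), where I is area and H is proton count. With sample mass m in grams and comonomer molar mass M, estimate VCL as v = (m − nM)/139.2, neglecting crosslinker. Your true comonomer fraction is n/(n + v).

Next, size everything at just 20 and 50 °C, and reserve ramps for samples that contain VCL and respond. Remake the others with comonomer added about three minutes after initiation, expecting partial improvement. Long-spacer methacrylates should hold composition closer to feed, but experience is narrow, so check those by NMR too.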